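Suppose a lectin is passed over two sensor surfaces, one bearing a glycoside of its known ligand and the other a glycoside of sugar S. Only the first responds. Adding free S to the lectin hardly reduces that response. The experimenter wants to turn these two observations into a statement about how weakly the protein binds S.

Each assay counts only certain sites. Surface response sums over sites that accept an anomeric tether. Competition sums over sites that hold the reporter. A separate pocket burying the anomeric hydroxyl belongs to neither sum, so its occupancy, [S]/(Kd + [S]), enters neither signal. Both negatives therefore leave its dissociation constant, Kd, unconstrained, and S could bind as tightly as the known ligand. To obtain Kd, titrate free S into the lectin by calorimetry, subtract dilution heats and fit the curve. Until then, report its affinity as undetermined.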